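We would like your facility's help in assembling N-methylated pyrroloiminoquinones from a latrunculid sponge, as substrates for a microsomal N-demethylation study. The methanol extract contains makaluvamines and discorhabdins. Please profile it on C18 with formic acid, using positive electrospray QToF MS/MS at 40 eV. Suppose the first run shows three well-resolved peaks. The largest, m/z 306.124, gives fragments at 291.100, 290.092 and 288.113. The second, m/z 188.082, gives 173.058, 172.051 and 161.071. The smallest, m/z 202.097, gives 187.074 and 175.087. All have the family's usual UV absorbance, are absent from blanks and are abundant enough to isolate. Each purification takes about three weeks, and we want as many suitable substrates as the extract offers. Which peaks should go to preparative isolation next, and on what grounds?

All three peaks lose about 15.023, which matches a methyl radical and initially makes each look like a candidate. The accurate masses exclude loss of NH, at 15.011. But 40 eV is energetic enough to rearrange a ring system, so I want to know whether each formula has room for an N-methyl group.

The ion at 188.082 fits C10H10N3O+. The pyrroloiminoquinone skeleton itself needs ten carbons, so this looks like the unsubstituted amino core, makaluvamine I, with no carbon to spare. Yet it loses both methyl and methane, presumably through rearrangement of its saturated ring carbons. It effectively serves as an unmethylated control, and it undermines methyl loss as a diagnostic under these conditions.

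The largest peak, 306.124, fits C18H16N3O2+, or that core plus C8H6O. A hydroxystyryl substituent accounts for the whole addition, as in an unmethylated makaluvamine, and a discorhabdin skeleton would likewise use all eighteen carbons. Its methyl and methane losses mirror those of the bare core, while water loss says nothing about methylation. An unusual methylated isomer is conceivable, but nothing here favors one, and abundance cannot justify three weeks of work.

The smallest, 202.097, fits C11H12N3O+, exactly one CH2 above the core. Its fragment at 175.087 reflects HCN loss and retains that increment over 161.071. This suits makaluvamine A or C, both N-methylated. Methylation on carbon or oxygen remains possible, though less likely for this aminoquinone-derived family. Good chromatographic separation argues against these ions being source fragments of one another, while the UV spectra and clean blanks support family membership without locating any methyl.

I would send only the 202.097 peak to preparative isolation, on the grounds of its extra carbon. Before the microsomal work, I would confirm attachment by NMR, looking for a methyl singlet with HMBC correlations to the carbons flanking nitrogen. I am fairly confident it is the only suitable substrate among these three, though I cannot yet say which nitrogen is methylated.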